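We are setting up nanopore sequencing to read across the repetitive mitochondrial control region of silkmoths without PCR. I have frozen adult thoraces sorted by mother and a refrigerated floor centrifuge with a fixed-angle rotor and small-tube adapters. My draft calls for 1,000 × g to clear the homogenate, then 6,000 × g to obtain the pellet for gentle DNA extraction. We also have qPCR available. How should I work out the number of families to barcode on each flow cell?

Your library would come from the first pellet after the clearing spin, and in moth thorax that is where much leftover nuclear DNA collects. Expect it to be no more enriched than whole tissue, and conceivably less. A larger centrifuge and longer reads will not correct this, since nuclear molecules will still occupy your pores. **Recover the mitochondria from the supernatant of that spin instead.**

Settle the preparation before the barcoding. Support for the exact forces is limited to one species in a microfuge, so tune them in your own rotor, starting with 10-minute runs at 4 °C.

1. Make up cold 10 mM Tris-HCl, pH 7.8, with 0.32 M sucrose and 1 mM EDTA. Homogenize siblings' thoraces by Dounce, three per 1 mL, and store an unspun sample.
2. Sediment the cuticle at 1,000 × g and distribute the supernatant into four portions.
3. Give each portion one nuclear-removal spin, at 2,000, 4,000, 6,000 or 8,000 × g. Do not omit this stage, or the nuclear DNA will probably follow into your product.
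4. Draw off the four supernatants and pellet each at 13,000 × g.
5. Gently extract all eight pellets and the unspun sample. Measure one mitochondrial target and one single-copy nuclear target by qPCR.
6. For each extract, find ΔCt = Ct(nuclear) − Ct(mitochondrial). Its gain is E = 2^(ΔCt of extract − ΔCt of unspun sample).
7. Pick the condition with the best final-pellet gain that can meet your kit's input requirement. PCR-free libraries may require more siblings.

Predict the mitochondrial share as Ep/(1 − p + Ep), where p is the share in unenriched sequence data. Linearize or lightly fragment the circular DNA so that adapters can attach, then run one trial library. Base your barcode count on its actual control-region coverage, because sequencing may deliver less enrichment than qPCR suggests.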